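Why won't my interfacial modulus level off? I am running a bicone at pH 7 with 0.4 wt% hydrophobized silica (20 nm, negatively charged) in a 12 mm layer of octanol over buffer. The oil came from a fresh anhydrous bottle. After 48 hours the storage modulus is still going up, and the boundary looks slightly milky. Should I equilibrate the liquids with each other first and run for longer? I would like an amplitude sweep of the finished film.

You may be measuring sediment. Oil/water interfaces are usually negative and can repel your silica despite its coating. Water entering the octanol, however, appears to weaken repulsion between particles, so they clump and fall onto the interface. A bicone cannot tell that growing pile from an adsorbed film.

Equilibrating the liquids exposes the particles to water from the start and may make this worse, so a rise that survives it is no evidence of adsorption. The Stokes velocity is no reassurance either. Single particles fall only micrometers per day, but aggregates fall much faster.

1. Test the effect of water directly, which matters most. Stand your dispersion in dry, partly wet and saturated octanol, and in dry octanol over buffer, for 48 hours. Follow haze and supernatant concentration. Use 12 mm of oil and your cell's material, since plastic tubes may not show the settling.

2. Estimate the deposit in monolayers as N ≈ ΔcH/(0.6ρd), with mass concentration lost Δc, oil depth H, particle density ρ and diameter d. You start near 3.3 kg/m³. Taking ρ as 2,200 kg/m³, losing just a tenth would give about 150 monolayers.

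3. If water promotes settling, start with dried oil and interpret only the period before appreciable deposition. Do not report an amplitude sweep on sediment as a film property.

4. Check adsorption independently by pendant drop tension against a particle-free blank at several pH values, ideally with positive particles as a control. A decrease supports adsorption once impurities are excluded, although no change cannot rule out sparse adsorption.

5. If you find haze, unchanged tension and no plateau, report probable sedimentation with no evidence of spontaneous adsorption.

This picture rests on indirect evidence from one system, so take your time limits from step 1. Your particles may still stabilize emulsions, because vigorous mixing can overcome the repulsion.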